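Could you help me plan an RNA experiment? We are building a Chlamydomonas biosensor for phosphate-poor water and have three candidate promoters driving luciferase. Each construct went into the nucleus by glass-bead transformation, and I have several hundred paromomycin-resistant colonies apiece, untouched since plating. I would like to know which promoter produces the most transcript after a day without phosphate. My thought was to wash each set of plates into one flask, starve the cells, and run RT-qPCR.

All you know about these colonies is that they resist paromomycin. Anywhere from under 5% to about 80% may express luciferase, and often most do not. Silent cells can dilute the transcript toward background, making promoters look alike by RT-qPCR even when their light output differs.

Start by picking about 160 colonies per promoter at random into TAP, and starve duplicate plates. Read luminescence, subtract the parent's signal, and divide by chlorophyll fluorescence. Count the positives.

If most respond with every promoter, your flasks should be fine. If few do, expand the five brightest per promoter from the unstarved plates and retest them, since expression can fade. Starve them separately, extract DNase-treated RNA, and calculate 2^(−ΔΔCq) against one promoter, using a reference gene that is stable during starvation.

Present this as a comparison of top expressers, with the positive fraction and the luciferase activity of an unselected pool listed separately.

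Support for this precaution is limited and labs' results vary, so check that transcript follows light output and clears your parental and no-reverse-transcriptase controls.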